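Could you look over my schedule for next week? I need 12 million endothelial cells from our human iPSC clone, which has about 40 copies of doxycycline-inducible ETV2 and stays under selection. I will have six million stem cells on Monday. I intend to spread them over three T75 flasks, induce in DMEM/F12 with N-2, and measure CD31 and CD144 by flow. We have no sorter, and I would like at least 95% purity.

Leave out the N-2. It supplies insulin, which can lower the endothelial fraction during ETV2 induction, and you cannot sort away the remainder. Use a much smaller area too, because cultures thin out in bare medium.

On Monday, put the six million single cells into three Matrigel-coated wells of a six-well plate, roughly 200,000 cells/cm², in mTeSR with ROCK inhibitor.

On Tuesday, they should be close to confluent. Switch to ordinary DMEM/F12, checking that it is not the Advanced version, and add just 1 µg/mL doxycycline. Keep to that recipe even as cells detach.

On Friday, stain a sample, aiming for 95% or better. Replate at about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2. Insulin is fine from here.

On Sunday, count and stain again. Around four times your input is a reasonable hope, which would cover your needs.

This has worked unevenly across labs, so spare a few cells for an equally dense N-2 well and check the difference yourself.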